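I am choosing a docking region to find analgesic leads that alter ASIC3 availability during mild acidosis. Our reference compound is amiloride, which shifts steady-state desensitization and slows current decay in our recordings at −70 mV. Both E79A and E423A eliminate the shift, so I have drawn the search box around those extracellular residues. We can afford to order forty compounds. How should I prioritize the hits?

Such results can arise when mutations disturb desensitization itself while the drug still binds, so your box may be misplaced. Before ordering, compare the mutants' drug-free midpoints with wild type. Then measure wild-type block, decay and control-minus-amiloride midpoint separately at −70 and +50 mV.

Expect positive voltage to weaken block and almost erase the shift while sparing the slowed decay. That would implicate the pore in the effect you want, though without proving the site. If so, dock against the outer pore too, and rank purchased hits by their measured midpoint shifts.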